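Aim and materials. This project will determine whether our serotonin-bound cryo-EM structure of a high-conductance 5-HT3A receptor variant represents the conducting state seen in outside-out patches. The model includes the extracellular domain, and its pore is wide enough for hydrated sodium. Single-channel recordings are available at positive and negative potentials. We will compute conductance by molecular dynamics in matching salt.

Voltage runs will start from relaxed snapshots, because holding the deposited coordinates could preserve narrow extracellular side entrances, cutting inward current severalfold and creating false rectification. We will first simulate four 1 µs replicates at zero voltage, with the backbone free and serotonin weakly tethered. After domain RMSDs and opening radii level off, we will select at least two representative, still-open frames, blind to their currents. Each backbone will then be held to its frame at 5 kcal/mol/Å². Since this correction is little tested, inward and outward slopes will be validated separately.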